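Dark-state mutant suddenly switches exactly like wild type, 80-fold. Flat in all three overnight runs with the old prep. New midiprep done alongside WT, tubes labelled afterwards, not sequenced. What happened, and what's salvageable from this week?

Your new mutant tube almost certainly contains wild-type plasmid. Three flat runs with the old prep, followed by a full 80-fold response from a tube labelled after the fact, point to a mix-up rather than anything about the protein.

A straight swap is likeliest, so look at how the new WT prep behaved. If it was flat, the labels are reversed. If both switch, you probably prepped WT twice, from the wrong colony, stock or culture, or pipetted it twice at transfection. Cross-contamination comes next, although a mixture would usually give an intermediate response. Reversion is not a realistic explanation.

Send both new preps and the old mutant prep for sequencing today. Whole-plasmid sequencing is ideal, but a Sanger read across the mutation will do, provided you check the trace for double peaks. If the mutation changes a restriction site, a digest will tell you this afternoon, but otherwise the plasmids will look identical on a gel. Should the new prep prove to be pure mutant, run old and new side by side with fresh dilutions and transfection mixes, since the error was probably at plate setup.

The three runs with the old prep stand, as does anything else that didn't use the new DNA. If sequencing shows a clean swap and your notes establish which tube went where, reassign this week's data and record the correction. If both tubes are WT, you have usable WT data, but the mutant comparison needs repeating with both on the same plate. Discard results from any mixed prep, and keep all the tubes until the sequences are back.

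Meanwhile, retransform from the old mutant prep so that you have single colonies ready for a replacement midi, and use any leftover old DNA for the next run. Check any glycerol stocks made from the new cultures too, as they could carry the mistake forward. Next time, label the flasks, columns and tubes before starting.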